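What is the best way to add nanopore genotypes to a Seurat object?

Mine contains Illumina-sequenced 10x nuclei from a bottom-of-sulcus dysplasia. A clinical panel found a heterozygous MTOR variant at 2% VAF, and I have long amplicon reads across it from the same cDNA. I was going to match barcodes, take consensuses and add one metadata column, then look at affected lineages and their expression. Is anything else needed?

Add two columns. Yours is the permissive one, and it can label far more than the roughly 2% to 4% of genotyped nuclei you should expect. For the strict column, repeat the calling using only barcode and UMI combinations present in your Illumina MTOR reads, which independently support each molecule's existence.

Name affected lineages from the strict column alone. It sacrifices real molecules, so switch to permissive calls for expression tests inside those lineages, confirming that both columns agree on direction. Don't automatically remove microglia that remain mutant under strict calling. Their status divides labs, so check DNA first.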